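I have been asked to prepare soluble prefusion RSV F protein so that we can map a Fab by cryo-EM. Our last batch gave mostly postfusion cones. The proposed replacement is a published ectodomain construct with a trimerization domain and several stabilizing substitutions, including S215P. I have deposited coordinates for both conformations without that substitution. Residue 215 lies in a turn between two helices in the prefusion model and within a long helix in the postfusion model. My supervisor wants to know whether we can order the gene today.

A proline tends to destabilize every conformation in which its residue sits inside a straight helix. To predict what one will do, I therefore need to look at the state I want as well as the state I want to avoid.

The trouble comes when both states need that helix straight. HSV-1 gB is like that: its central helices are straight in the closed prefusion and postfusion trimers, and kinked in the primed form. H516P probably penalizes both ends, and the protein settles in the open intermediate. For gB, I would start from gently extracted full-length wild type.

Here, though, residue 215 is already in a turn before fusion. The model lacks the substitution, so the proline did not create that bend. Only the postfusion form needs a continuous helix at this position, which means the penalty falls where I want it. The usual design is right, and I will proceed with it.

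1. I will order the published construct with its trimerization domain and all its substitutions, checking the numbering against our strain.
2. I will express it in human suspension cells and purify it from the medium by affinity and size-exclusion chromatography, keeping the trimer peak.
3. I will check by negative stain that compact heads have replaced the cones.
4. I will add a modest excess of Fab over binding sites, freeze grids and collect data.
5. I will run ordinary two- and three-dimensional classification, refine the complex and fit the deposited prefusion model before building the epitope.

Nothing here calls for removing the proline or designing a new cross-link. Dropping the substitution would give up useful stability in a protein that has already collapsed on us once. I will tell my supervisor that the order can go out today.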